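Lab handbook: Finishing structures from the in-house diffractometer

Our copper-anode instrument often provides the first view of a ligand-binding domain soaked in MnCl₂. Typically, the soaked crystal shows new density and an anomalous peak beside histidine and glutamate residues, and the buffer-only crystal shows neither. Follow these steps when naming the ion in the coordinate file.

1. Label it provisionally. One wavelength cannot separate metals, and a soak-dependent site may contain mainly tighter-binding, unintended zinc.
2. Take a crystal to a tunable beamline and record fluorescence near 12 keV to find candidates.
3. Collect anomalous data across manganese's edge (6.50 and 6.60 keV), zinc's (9.60 and 9.70 keV) and every other candidate's. Confirming manganese excludes nothing else.
4. Compare f″(S) × site peak / mean sulfur peak across each edge, because noise varies between maps. Report every metal that jumps, since several can share the position.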